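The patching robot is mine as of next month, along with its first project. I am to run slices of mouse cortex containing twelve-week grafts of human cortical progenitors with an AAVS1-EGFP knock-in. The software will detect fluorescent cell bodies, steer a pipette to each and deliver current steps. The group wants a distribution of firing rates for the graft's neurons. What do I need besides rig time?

Some human neurons in such grafts show little or no EGFP, knock-in notwithstanding. The support is tissue staining that was never quantified, but a robot hunting fluorescence will skip those cells just as I would. More recordings won't recover them.

I need fixed sections stained for STEM121 and MAP2 to identify human neurons independently of green. I'll also fill recorded cells with Alexa Fluor 594 for STEM121 confirmation afterward. Neither step alters the robot's selection, so I'll hand over the distribution labeled "firing rates of EGFP-positive neurons."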